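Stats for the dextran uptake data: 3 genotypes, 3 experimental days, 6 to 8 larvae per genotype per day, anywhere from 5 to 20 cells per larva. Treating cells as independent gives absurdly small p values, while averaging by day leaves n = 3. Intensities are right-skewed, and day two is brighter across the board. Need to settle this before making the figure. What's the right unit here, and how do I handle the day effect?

Use the larva as the unit, with day as a blocking factor. Cells from one animal share its physiology and dissection, so counting them separately inflates your evidence, while averaging by day hides the replication among animals. You have roughly 18 to 24 larvae per genotype.

Subtract background, log-transform each cell's intensity, and average those values within each larva. Logging reduces the skew and turns a proportionally brighter day into a simple offset. Then fit genotype plus day, which in R is lm(mean_log ~ genotype + day), with day coded as a factor. I'd keep day fixed because three levels estimate a variance poorly. Since every genotype was run each day, this handles day two without normalising to the control.

Compare each genotype with the control using Dunnett's test, or use Tukey's if all three comparisons matter. Back-transform the differences and report fold changes with 95% confidence intervals. A mixed model on the cells, with a random intercept for each uniquely labelled larva, should give much the same answer and is mainly useful if larvae with few cells are very noisy. If subtraction leaves zeros or negatives, average within larvae before logging.

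Check the residuals, make sure day two isn't saturated, and see whether the genotype differences are similar across days. If they vary substantially, or each genotype's larvae shared one vial or incubation well per day, the larvae aren't fully independent. In that case, analyse the nine genotype-by-day means with the same model. That n = 3 is less hopeless than it looks, because blocking removes the day variation, and if it's borderline, another day will help more than extra cells.

For the figure, show one point per larva on a log axis, coloured by day, with the model estimates and intervals overlaid. Give the numbers of cells, larvae and days in the legend, and state which you used as n.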